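Short-read assembly aims to recover a bacterium's full set of genes. Yet transfer RNA genes often vanish, because they cluster in repeats too long for a read to span. The draft looks complete until compared with a finished genome. Selective losses are hard to see from the recovered material alone.

**Exercise.**

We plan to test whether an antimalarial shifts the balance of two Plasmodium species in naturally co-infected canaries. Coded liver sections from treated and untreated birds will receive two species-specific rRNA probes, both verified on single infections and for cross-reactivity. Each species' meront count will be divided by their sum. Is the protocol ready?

**Solution.** The summed count resembles the draft genome, since it contains only what the method retrieves. Unlabelled meronts are the lost genes. Their omission raises the other species' share, and could mimic or obscure a drug effect.

Probes verified in this way can still miss meronts in mixed infections. Unlike the assembly gaps, these losses have no established cause and vary between specimens, so each liver needs its own reference.

Amend the protocol to place a genus-probed section between the species sections. Measure species densities A and B and genus density G in matching regions, and estimate sampling variation from repeated genus sections. Keep A/(A + B) where the totals agree. Where the sum is too low, report A/G and B/G, with 1 − (A + B)/G unassigned.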